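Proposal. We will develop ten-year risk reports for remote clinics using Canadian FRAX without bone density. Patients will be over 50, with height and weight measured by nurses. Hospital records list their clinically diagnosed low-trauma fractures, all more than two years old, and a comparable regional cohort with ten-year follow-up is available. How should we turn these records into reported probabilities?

Review. Faulty recall is the usual concern with fracture histories, but your hospital records answer that.

I would look instead at the reduction of varied histories to one yes-or-no entry. Mixing a strongly affected group with mildly affected ones makes its excess look small. When cells digest gelatin, for instance, a total spot count understates a large change confined mainly to distant spots, which probably come from secreted enzyme. I suspect your reports would similarly give false reassurance after vertebral or multiple fractures.

With density, Canadian FRAX does underestimate these risks. Major osteoporotic fracture probability needs a factor of 1.3 after a clinical vertebral fracture or at least two fractures, hip probability needs 1.7 after at least two, and a lone hip fracture needs none. None of this is established without density, so derive your own factors. In a random two-thirds of your cohort, divide observed incidence, with death as a competing risk, by mean prediction for each history. Retain ratios whose intervals exclude one. Before issuing reports, check that adjusted ratios approach one in the remaining third.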